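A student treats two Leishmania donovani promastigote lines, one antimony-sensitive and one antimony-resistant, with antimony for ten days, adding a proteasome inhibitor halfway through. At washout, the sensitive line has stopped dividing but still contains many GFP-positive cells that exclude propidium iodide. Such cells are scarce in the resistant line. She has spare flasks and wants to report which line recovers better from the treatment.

Rank the lines by the fraction of washed cultures that regrow.

**1. Why can she not rank them from the stain?**

Dye exclusion shows an intact membrane, and GFP shows retained protein. Arrested cells can keep both and never divide again, while a few competent cells can refill a flask. The line that stains better may therefore recover less often.

**2. What should she measure?**

She should wash independent cultures of each line, including antimony-only controls, and record absolute viable counts. She then checks weekly for motile, multiplying cells until a preset deadline, such as day 21. Recovery is the number regrown divided by the number followed, reported with a binomial interval. Controls should regrow, and positives should survive passage. Evidence for this reversal is limited, so her own flasks must settle the order.

**3. What can she say about a flask that stays quiet?**

She can report "no regrowth by day 21." Recovery can take five weeks or so, so she should keep the flask, counting it as neither sterile nor certain to recover.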